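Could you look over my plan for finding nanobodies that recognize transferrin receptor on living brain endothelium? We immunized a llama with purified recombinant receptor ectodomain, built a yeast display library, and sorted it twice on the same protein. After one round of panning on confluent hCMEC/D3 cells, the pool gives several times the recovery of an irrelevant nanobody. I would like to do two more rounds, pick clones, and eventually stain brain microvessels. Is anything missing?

Keep panning directly on the live monolayers, with your irrelevant nanobody alongside in each round. This selects for what you still need, which is recognition of the receptor as it sits on a cell.

That control can mislead when a library was raised or sorted on tissue-derived membranes. Such preparations can carry extracellular matrix, and the resulting clones stick to matrix deposited by the monolayer, so they need subtracting on decellularized target-cell matrix from round one. Your immunogen and sorting antigen were both purified ectodomain. Neither step enriched matrix binders, so you can leave subtraction out and read the higher recovery as progress.

1. Block the cells for 30 minutes in PBS with 1% BSA at 4°C.
2. Add enough induced yeast to cover pool diversity tenfold, and rock in the cold for two hours.
3. Wash three times, scrape into SD-CAA, plate dilutions, and regrow the remainder.
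4. Divide yeast recovered by yeast applied, and pick clones once the pool stays clearly above the control.

Confirm your picks as soluble nanobodies on live cells, using receptor knockdown to check specificity, and then stain your sections.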